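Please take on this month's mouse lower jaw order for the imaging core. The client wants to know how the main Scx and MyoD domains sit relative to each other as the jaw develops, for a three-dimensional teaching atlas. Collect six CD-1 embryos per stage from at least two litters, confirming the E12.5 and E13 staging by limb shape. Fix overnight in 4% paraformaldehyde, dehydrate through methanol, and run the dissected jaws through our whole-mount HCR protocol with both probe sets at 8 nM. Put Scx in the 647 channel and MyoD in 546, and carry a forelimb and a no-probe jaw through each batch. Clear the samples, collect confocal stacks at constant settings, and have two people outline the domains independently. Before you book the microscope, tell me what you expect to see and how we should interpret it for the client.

I expect neighbouring, largely distinct domains. MyoD should mark the forming tongue muscles, the floor of the mouth and whatever chewing muscle survives dissection. Scx should lie at their ends and edges, along the tongue's midline and towards attachments near Meckel's cartilage. By E13 I expect tidier muscle masses and sharper Scx domains, though I am less sure that half a day will give an obvious difference.

Paraformaldehyde adds background fluorescence, and trapped blood could mimic signal in the 546 channel. But MyoD should form large, recognizable masses, the no-probe jaw will expose that background, and the probably more diffuse Scx has the quieter channel. Methanol and clearing can also change tissue size. That would matter for absolute distances, but both domains shrink or swell together, so their arrangement should survive.

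Poor probe penetration or dimming with depth could make a solid domain look hollow. I consider that a modest risk in small, dissected, cleared jaws, and it would tend to show as both channels fading inward. The forelimb will tell me whether the reagents worked, since its muscle and tendon pattern is distinctive. Limb staging, two litters and independent outlines should keep one odd embryo or one person's judgement from shaping the atlas. Where the colours overlap, I could simply be seeing interleaved cells blurred in depth, which does not prevent mapping the main domains.

I will run the protocol as written and book the microscope. For the client, we should present the reproducible outlines as Scx and MyoD transcript domains, showing how developing tendon and related connective tissue sit around developing muscle at each stage. Shared borders should be described as zones where the tissues meet, without implying that individual cells express both genes.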